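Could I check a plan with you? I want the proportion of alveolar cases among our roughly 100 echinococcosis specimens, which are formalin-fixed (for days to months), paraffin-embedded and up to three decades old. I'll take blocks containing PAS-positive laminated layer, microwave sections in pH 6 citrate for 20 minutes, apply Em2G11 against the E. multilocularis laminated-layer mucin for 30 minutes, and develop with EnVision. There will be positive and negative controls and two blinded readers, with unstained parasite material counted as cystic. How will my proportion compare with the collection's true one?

Em2G11 recognises a carbohydrate epitope on the mucin of the E. multilocularis laminated layer. That layer is acellular, tough and packed with repeated glycans, so there is a great deal of target in even a small fragment, and the antibody leaves the corresponding E. granulosus layer unstained.

Since you count anything unstained as cystic, I do ask myself whether months in formalin could silence some alveolar cases and pull your proportion down. For that to happen, the epitope would have to become almost undetectable throughout the section. But formaldehyde mainly cross-links amino groups on proteins and largely spares sugars, and these glycans are stable in paraffin for decades. Citrate heating should loosen any surrounding protein cross-links, and EnVision gives you plenty of sensitivity. Even somewhat paler staining would still be read as positive, so I don't expect fixation time or block age to change the calls.

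The other way to miss a case would be to cut a section with no laminated layer, and your PAS selection takes care of that. The controls will reveal a failed run, and the staining is distinctive enough that your readers should rarely disagree.

So your proportion should match the collection's true one closely, probably to within a case or two in the hundred, with no meaningful bias towards cystic disease. I'd go ahead as planned, old blocks included.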